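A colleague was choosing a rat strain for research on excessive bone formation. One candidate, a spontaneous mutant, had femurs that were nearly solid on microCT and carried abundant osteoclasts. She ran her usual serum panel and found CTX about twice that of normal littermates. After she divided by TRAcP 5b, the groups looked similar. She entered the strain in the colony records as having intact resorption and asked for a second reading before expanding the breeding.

The entry is premature. A dense skeleton crowded with osteoclasts can give high CTX even when the cells barely resorb, probably because there are so many. Her correction is unsafe because one trafficking fault can impair both resorption and TRAP secretion, distorting the denominator.

She should test the cells on bone. With the marrow filled in, she needs spleens from about six young rats per genotype. The mouse recipe is a starting point to confirm with normal rat cells: one million splenocytes per well in 24-well plates, 25 ng/ml M-CSF and 50 ng/ml RANKL, refreshed on alternate days. Bone slices need longer than a week.

She should then measure medium CTX, remove cells with 10% bleach, and measure pits. Each rat's resorption is divided by its multinucleated TRAP-positive count from parallel wells. If osteoclasts form and the confidence interval for the mutant/normal ratio falls below a margin preset from normal variability, resorption is defective. The strain suits her purpose only if it clears that margin and also shows faster formation, for example by calcein labeling.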